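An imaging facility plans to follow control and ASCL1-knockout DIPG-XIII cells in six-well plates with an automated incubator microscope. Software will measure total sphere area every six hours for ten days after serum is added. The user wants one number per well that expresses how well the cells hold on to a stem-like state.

Write the signal as total area = initial sphere area remaining + regrown sphere area. The first term collapses in both genotypes as cells attach. The second appears only in controls, after two to three weeks of increased death. Subtracting knockout from control therefore leaves little at day ten, however often the camera fires, and leaves the regrowth at later times.

Trade frequency for duration. Keep the plates in serum, preserve floating cells during feeds, and image weekly with floating spheres in focus. Report sphere area per well at weeks four to five.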